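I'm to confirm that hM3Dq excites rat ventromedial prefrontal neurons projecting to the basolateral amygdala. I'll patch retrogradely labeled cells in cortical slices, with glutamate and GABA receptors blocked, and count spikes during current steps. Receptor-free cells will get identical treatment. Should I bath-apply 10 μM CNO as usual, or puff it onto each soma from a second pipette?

CNO might have actions of its own, but the receptor-free cells cover that.

Bath application will reach axon terminals too, and a receptor needn't do there what it does elsewhere in the neuron. At this projection's amygdala endings, hM3Dq can cut evoked transmission by about a third. The reason is unknown and labs get differing results, so anyone relying on increased release has to check it.

For that to mislead me, though, my readout would have to depend on synaptic transmission. I'm counting spikes in the receptor-bearing cell itself, with transmission blocked, and exciting cell bodies is what hM3Dq is established to do. A puffer would add work and make the concentration less certain. I'll record baseline steps, bath-apply the CNO and repeat them.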